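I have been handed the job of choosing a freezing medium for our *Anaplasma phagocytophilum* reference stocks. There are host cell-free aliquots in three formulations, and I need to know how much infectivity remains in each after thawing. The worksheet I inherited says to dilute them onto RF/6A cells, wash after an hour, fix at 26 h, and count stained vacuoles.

I must add chloramphenicol to 105 µM in every well at 16 h and keep it there until fixation. Otherwise, vacuoles will start emptying around 18 h and seeding secondary ones, leaving counts roughly fourfold low. I could mistake that loss for freezing damage, and it is too approximate to correct by multiplication. Release needs bacterial protein synthesis, so the drug preserves one vacuole per infectious unit through 26 h. These timings come from one strain. If ours differs, I will time release by transferring hourly supernatants onto fresh cells, then dose two hours before it starts.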